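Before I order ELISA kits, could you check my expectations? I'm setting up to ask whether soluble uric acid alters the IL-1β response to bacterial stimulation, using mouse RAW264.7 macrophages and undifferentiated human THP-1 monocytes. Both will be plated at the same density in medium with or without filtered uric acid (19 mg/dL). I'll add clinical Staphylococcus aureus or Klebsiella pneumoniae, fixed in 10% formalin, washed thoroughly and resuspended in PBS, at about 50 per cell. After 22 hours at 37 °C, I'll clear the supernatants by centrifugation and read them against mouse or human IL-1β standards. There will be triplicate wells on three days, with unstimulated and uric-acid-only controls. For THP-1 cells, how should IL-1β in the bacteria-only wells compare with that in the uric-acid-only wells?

We need two things for IL-1β release: production of the precursor, and its processing and export. Fixed bacteria retain ligands such as lipoproteins, peptidoglycan and, for Klebsiella, LPS, which drive production. THP-1 cells have a working inflammasome and can release some IL-1β during prolonged stimulation without added ATP, even when undifferentiated.

Could fixation spoil that? We lose active toxin secretion and other signals of viability, so we should expect less release than with live organisms. But 50 bacteria per cell for 22 hours is a substantial stimulus, and fixation is unlikely to abolish the response. We also use the same preparation with and without urate, so that comparison holds for killed bacteria.

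Could uric acid alone give a large signal? At 19 mg/dL, about 1.1 mM, we are above physiological solubility, and crystals could form after filtration. They can activate NLRP3, but unprimed THP-1 cells contain little precursor, so this is unlikely to reverse our ranking. We should still check the wells under polarised light before attributing any combined effect to soluble urate.

For the kit order, we should also remember that RAW264.7 cells lack the inflammasome adaptor ASC and release little mature IL-1β. That limits the mouse arm but has no bearing on THP-1.

So we expect THP-1 bacteria-only wells to give clearly more IL-1β than uric-acid-only wells, which should sit near the unstimulated baseline, possibly below detection. We should choose a human kit sensitive to a few pg/mL, since output will be lower than from PMA-differentiated cells.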